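A microbiologist who maps a protein's binding sites by attaching a DNA-editing enzyme would naturally assume that waiting longer gives more signal. The marks are inherited, after all. Yet their frequency can crest early and then sink, probably because bacteria with damaging edits divide more slowly.

Someone cloning a bacterial antiviral system can get a related surprise. Colony after colony holds a disabled copy, possibly because the functioning system harms the cloning strain. In both cases, a step meant merely to supply more material seems to decide which material is left.

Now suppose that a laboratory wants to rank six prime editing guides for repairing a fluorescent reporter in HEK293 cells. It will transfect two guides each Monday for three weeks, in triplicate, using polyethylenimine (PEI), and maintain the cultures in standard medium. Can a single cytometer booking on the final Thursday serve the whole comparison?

The cultures would be three, ten and seventeen days old, with very different opportunities for takeover. Edited cells occupy the position of the heavily marked bacteria or the intact clones, and lightly transfected neighbours stand to replace them. In this system the edited share tends to fall after about 72 hours, so the last two guides would gain an unearned advantage.

There is one useful difference. The decline occurs even with a harmless edit, probably because edited cells took in the most PEI and DNA. The evidence is limited, but it makes delivery the thing to improve.

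The laboratory should read every culture at 72 hours and at three-day intervals until stable, comparing only equal ages. It can test the edit's own cost by mixing sorted, recovered positive and negative cells equally and following them for twelve days. Gentler reagents reduce the loss, and a selectable, integrated editor is the next option. That editor should run from the CAG promoter rather than CMV, with its expression checked before any guide is declared poor.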